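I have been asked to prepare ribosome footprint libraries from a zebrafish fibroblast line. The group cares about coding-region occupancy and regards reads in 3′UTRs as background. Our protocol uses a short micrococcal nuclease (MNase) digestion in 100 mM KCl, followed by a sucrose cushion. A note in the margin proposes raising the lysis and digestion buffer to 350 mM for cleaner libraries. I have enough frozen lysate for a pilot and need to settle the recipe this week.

That margin note assumes salt will wash off whatever is not translating. But MNase will be working in this buffer, so changing the salt changes my digestion conditions. Footprints in 3′UTRs tolerate salt and are digested away more readily than coding footprints. With a mild digest, I should expect a larger share of them at 350 mM, possibly because the enzyme slows down.

Since I want fewer, I will stay at 100 mM and digest harder. I will split the lysate, run a series of MNase doses, and calculate 3′UTR reads divided by all mRNA reads for each. Sucrose gradients, footprint lengths and the 18S rRNA read share will help me choose a dose that lowers this fraction while leaving ribosomes intact. RNase I is another option, though it favors short transcripts relative to MNase.

The evidence for the salt effect is limited, results differ between labs, and fish cells may behave differently. I will therefore repeat the dose series at 350 mM to check the direction before fixing the recipe.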